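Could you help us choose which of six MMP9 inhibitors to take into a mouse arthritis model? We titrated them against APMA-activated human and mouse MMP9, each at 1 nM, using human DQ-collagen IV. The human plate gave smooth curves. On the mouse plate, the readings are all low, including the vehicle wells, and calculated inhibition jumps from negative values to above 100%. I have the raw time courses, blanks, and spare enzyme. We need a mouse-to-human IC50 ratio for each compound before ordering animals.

Those ratios will need new titrations on a substrate both enzymes cut. At 1 nM, human MMP9 digests human DQ-collagen IV well, but mouse MMP9 reportedly gives no detectable digestion even when active. If your mouse vehicle wells equal the blanks, your inhibition calculation divides by noise, and refitting cannot rescue it.

1. Overlay the raw vehicle and blank traces. Expect separation for the human enzyme and overlap for the mouse enzyme. If so, discard the mouse percentages.

2. Activate fresh full-length enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

3. Test both on 25 µg/ml porcine DQ-gelatin for 30 minutes, with excitation at 495 nm and emission at 515 nm. Start with 0.25 nM human and 1 nM mouse enzyme. These starting amounts imply no activity ratio.

4. Interpret the controls. If the mouse enzyme cuts gelatin and the human enzyme cut the same collagen lot, the original failure belongs to that pairing. If gelatin fails too, troubleshoot the mouse enzyme's activation or quality first.

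5. Dilute each enzyme serially, and choose concentrations at which (sample slope − blank slope) / enzyme concentration stays constant and the signal clearly exceeds background.

6. Titrate all six compounds against both species on gelatin, matching solvent and preincubation time. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

7. Fit the curves and divide each mouse IC50 by its human counterpart. Do not reuse the human collagen values, because that would confound species with substrate. Flag any IC50 near the enzyme concentration, since it may mostly reflect how much enzyme was present.

The evidence for the collagen difference is limited, which makes step 4 worth recording. It also says nothing about whether MMP9 degrades basement membranes in your arthritic mice.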